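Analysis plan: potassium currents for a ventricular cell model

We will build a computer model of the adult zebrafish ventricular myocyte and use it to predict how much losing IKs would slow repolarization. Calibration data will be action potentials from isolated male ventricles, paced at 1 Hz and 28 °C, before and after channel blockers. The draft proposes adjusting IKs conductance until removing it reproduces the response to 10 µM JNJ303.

The JNJ303 response will be excluded from the IKs fit. That concentration prolongs zebrafish action potentials but barely inhibits expressed zebrafish Kv7.1/KCNE1, so fitting it could build another current's contribution into every prediction. An unidentified target is the likelier explanation, although native channels with little KCNE1 remain possible.

Calibration will instead use chromanol 293B. Hearts will receive 10 µM E4031 for 30 minutes to block IKr, a new baseline recording, and then 100 µM chromanol with E4031 maintained. We will record at 10, 20 and 30 minutes, alongside E4031-only and chromanol-only hearts.

Attribution requires three findings:

1. Percentage prolongation at 80% repolarization (APD80) is larger with E4031 at matching times. We expect roughly a doubling, but this contrast is not statistically established and counts only as support.
2. The delay falls mainly in phase 3, estimated as APD80 minus APD25.
3. Chromanol at 100 µM blocks zebrafish channels in voltage-clamped oocytes.

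A null response will not justify zero conductance. If all three agree, we will fit IKs to the chromanol data. Otherwise, we will run predictions across a range of conductances.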